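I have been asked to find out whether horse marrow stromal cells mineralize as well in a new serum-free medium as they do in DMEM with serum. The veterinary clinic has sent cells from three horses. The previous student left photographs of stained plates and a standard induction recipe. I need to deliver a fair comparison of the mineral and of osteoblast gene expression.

My first concern is whether both arms will see the same phosphate. The standard recipe uses β-glycerophosphate, whose release depends on each horse's alkaline phosphatase, the age of the culture and the time since feeding. It also breaks down in medium without cells, and I cannot assume that happens equally in my two media. Since free phosphate changes osteoblast markers, I could mistake a dose effect for a medium effect.

I will therefore drop it and use sodium phosphate. My stock will be 0.3 M, about four parts dibasic to one part monobasic, brought to pH 7.4 and filter-sterilized. At 1:100 in low-glucose DMEM with 10% serum, it adds 3 mM for a total near 4 mM.

For the new medium, I need its basal calcium and phosphate so that I can match the totals. Multiplying them gives a rough guide: precipitation becomes possible above about 5.5 mM², around 8 is a sensible target, and 20 is too high. Those figures come from sparse human data, and published experience is mixed. I will titrate in both media and measure phosphate before and after feeds.

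Both arms get 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 20 mM HEPES. I will induce at confluence on gelatin, prepare medium weekly, and feed twice weekly for 28 days. Extra induced wells without supplemental phosphate will serve as RNA references.

Photographs will not tell me mineral quality. I will wash and fix with Tris-buffered saline, never phosphate buffer, scrape into 1 M hydrochloric acid, extract for 48 hours at 37 °C, and centrifuge. Then I will read calcium by o-cresolphthalein complexone and phosphate by malachite green, reporting both with their molar ratio. Anything well under 1.63 counts as probable precipitate, even with strong markers or convincing infrared spectra. Identifying the phase would take X-ray diffraction.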